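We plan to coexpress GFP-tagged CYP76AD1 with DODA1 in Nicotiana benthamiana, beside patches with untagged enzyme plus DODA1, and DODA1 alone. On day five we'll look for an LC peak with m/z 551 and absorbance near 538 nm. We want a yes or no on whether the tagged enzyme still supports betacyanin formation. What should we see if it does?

Your readout is common to several molecules, which causes trouble whenever a conclusion depends on picking one. A slow DNA gel band, for instance, can hold one folded strand or several, so it cannot give a strand count. Your leaves will likely make gomphrenin I, easily mistaken for betanin, probably because a host enzyme glucosylates position 6 rather than 5.

But both are betacyanins, and both need the cyclo-DOPA that CYP76AD1 supplies, so either means yes. Expect the peak with the untagged enzyme, and none with DODA1 alone. Go ahead as planned, and if the tagged patches show it too, report that they form betacyanin.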